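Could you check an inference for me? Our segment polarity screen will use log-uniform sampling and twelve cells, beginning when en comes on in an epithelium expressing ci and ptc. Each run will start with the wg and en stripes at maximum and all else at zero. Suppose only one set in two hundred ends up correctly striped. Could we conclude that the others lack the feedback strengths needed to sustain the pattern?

A failed run can mean two things when its starting point is one that the living system never occupies. The desired state may not exist, or it may be perfectly stable while the initial imbalance carries the system into a rival state. An endpoint score looks the same either way.

Your imbalance is a full dose of the activator WG with none of the repressor CN, although an embryo expressing ci has had time to make it. Cells can therefore lock en on where it doesn't belong. You would blame their feedback strengths for a failure caused by your zeros, so the conclusion wouldn't follow.

To see which sets are plausible holders, compare steady-state levels with the half-maximal constants. Intracellular WG must exceed the wg autoactivation constant in the wg cell and stay below it next door, counting imports. Extracellular WG at the en cell must exceed the en activation constant, and CN in cells without EN must exceed the en repression constant. Many sets passing these tests but failing in simulation would point to the start.

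Above all, let the early regulators be present from the outset, which can raise success roughly sixfold, depending on the model. Separately for every set, find the steady state of ci, CI, CN, ptc and PTC with a root finder, holding EN and HH at zero. Start all cells outside the en stripe at those levels, keeping zeros inside it. Then rerun the same sets and give the two success fractions side by side.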